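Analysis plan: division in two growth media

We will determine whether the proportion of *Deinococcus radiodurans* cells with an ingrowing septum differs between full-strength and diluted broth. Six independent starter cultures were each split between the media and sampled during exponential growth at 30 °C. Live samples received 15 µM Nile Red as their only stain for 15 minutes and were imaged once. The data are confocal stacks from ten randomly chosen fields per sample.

Septa can go uncounted in this species when cells are outlined with a short BADA pulse, which labels the outer wall and leaves growing septa essentially dark. These samples were stained with Nile Red, which diffuses through membranes and reveals the septa. We will therefore score them directly from the existing images.

1. We will replace filenames with random codes so that scorers cannot identify the medium.
2. We will exclude cells cut off by the edge of a stack, blurred by movement, or too crowded to resolve. The same rules will apply to both media, and exclusions will be recorded.
3. We will define a cell as a compartment completely bounded by membrane. Sisters divided by a closed septum will count as two cells, even when they remain attached.
4. We will inspect every optical section through each eligible cell. A membrane ridge extending partway into the compartment will count as an ingrowing septum. Cells without one will be scored as negative, and ambiguous cells will be listed separately.
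5. A second scorer will independently assess two fields per sample. If disagreements are systematic, we will clarify the criteria and rescore before decoding the files.
6. For each sample, we will pool its fields and divide the number of positive cells by the number of positive and negative cells combined. The starter culture will be the unit of replication.
7. We will subtract the full-strength proportion from the diluted proportion for each starter. We will plot all six differences and report their mean with a 95% confidence interval, calculated as the mean ± 2.571s/√6, where s is their standard deviation.
8. We will repeat the calculation with ambiguous cells counted first as positive and then as negative.

The result will be reported as the difference between media in the proportion of cells undergoing septation at sampling.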